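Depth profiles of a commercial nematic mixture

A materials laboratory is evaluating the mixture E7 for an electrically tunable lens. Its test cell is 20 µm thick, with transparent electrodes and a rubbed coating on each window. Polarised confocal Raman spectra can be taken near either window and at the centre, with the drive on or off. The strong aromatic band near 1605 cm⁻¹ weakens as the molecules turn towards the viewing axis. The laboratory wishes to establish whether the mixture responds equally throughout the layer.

The essential step is to divide the aromatic band by a polarisation-insensitive band of the mixture in every spectrum. A simple off/on ratio is inadequate because switching changes the refractive index, displacing and deforming the focus. The resulting signal change varies with both depth and voltage, and it can resemble a difference in anchoring.

1. Select the reference. The 625 cm⁻¹ band serves in 5CB, but it is only a candidate in a mixture. Rotate the laser polarisation on a uniformly aligned, untwisted sample. The reference must stay steady while the aromatic band oscillates, since an orientation-dependent reference invalidates the correction.

2. Work through a thin coverslip with a small pinhole, such as 25 µm. Millimetre-thick glass can blur the entire layer together.

3. Locate the interface with a marker in the alignment layer. About 1 mM [Fe(bipy)₃](BArF)₂ in 0.5 µm of PMMA gives a 1486 cm⁻¹ band under 532 nm excitation. Its depth-scan maximum marks the surface, and an intensity change on switching reveals a focus change. Do not normalise to it, because it does not share the liquid crystal's sampled volume.

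4. Polarise along the rubbing direction. At each depth, record the aromatic intensity S and reference intensity N in both states.

5. Calculate R = (S_off/N_off)/(S_on/N_on). The raw ratio is R multiplied by the optical factor N_off/N_on, which must be measured in each cell.

6. Compare R between depths, propagating the noise of both bands. Only differences that persist indicate unequal reorientation.

7. Judge initial order separately from field-off S/N. Confirm alignment along the viewing axis by checking that field-on spectra at 0° and 90° coincide.

Experience with this correction rests on one material and cell design, so the first step matters especially for E7. If no band passes, report that raw ratios cannot establish different reorientation. Even matching R values cannot exclude an anchored layer thinner than the depth resolution.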